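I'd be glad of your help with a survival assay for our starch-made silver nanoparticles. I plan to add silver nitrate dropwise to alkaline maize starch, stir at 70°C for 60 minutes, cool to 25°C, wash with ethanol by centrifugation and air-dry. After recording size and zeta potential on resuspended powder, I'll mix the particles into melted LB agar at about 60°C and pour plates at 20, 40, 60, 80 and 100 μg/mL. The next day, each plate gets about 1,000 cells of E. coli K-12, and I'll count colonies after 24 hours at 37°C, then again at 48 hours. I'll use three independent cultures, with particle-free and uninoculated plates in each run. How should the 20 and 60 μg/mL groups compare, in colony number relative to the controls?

The straightforward expectation is fewer colonies at 60 than at 20 μg/mL. More particles release more silver ions, which damage membranes and thiol-containing enzymes, so fewer plated cells establish colonies.

Hot agar could upset this if it aggregated the particles so badly that tripling the dose supplied no extra active silver. However, your particles will already have spent an hour at 70°C during synthesis, so a brief spell at 60°C is unlikely to change them much, and every dose receives the same heating. The chloride and peptides in LB will bind some silver, but that shifts the dose needed for inhibition without reversing the order.

The expected ranking therefore holds. Relative to the particle-free plates, 20 μg/mL should retain more colonies, possibly close to the control number, and 60 μg/mL should give a lower surviving fraction. The size of the gap depends on where your batch's inhibitory threshold falls, which the dose series will locate, and the 48-hour count will pick up survivors that were merely slowed.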